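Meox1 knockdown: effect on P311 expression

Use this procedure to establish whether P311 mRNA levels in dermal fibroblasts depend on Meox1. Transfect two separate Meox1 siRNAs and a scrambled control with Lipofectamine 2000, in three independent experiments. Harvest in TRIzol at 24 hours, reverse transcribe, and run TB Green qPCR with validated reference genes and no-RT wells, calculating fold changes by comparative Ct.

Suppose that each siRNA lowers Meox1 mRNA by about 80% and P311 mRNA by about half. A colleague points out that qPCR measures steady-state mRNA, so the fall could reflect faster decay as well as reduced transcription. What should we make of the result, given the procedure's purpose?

Knockdown followed by comparative Ct analysis was developed for cultured mammalian cells. It relies on their taking up siRNA, yielding intact RNA and keeping reference transcripts stable, and on the target responding before harvest. Dermal fibroblasts meet these conditions here: the 80% fall in Meox1 demonstrates delivery, the references are validated, and the no-RT wells cover genomic DNA. At 24 hours, residual Meox1 protein could blunt the response, but that would understate the dependence rather than create it.

Primary fibroblasts can be stressed by Lipofectamine 2000, and siRNAs can silence unintended transcripts. However, the scrambled control shares the lipid exposure, and two separate sequences would each have to halve P311 by accident. That is unlikely.

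The colleague is right that transcript abundance reflects both synthesis and decay. Halving transcription or doubling the decay rate would give the same steady-state result. Yet even if faster decay explained the entire fall, P311 mRNA levels would still depend on Meox1, which is the question the procedure was designed to answer. The distinction would matter only for a claim about mechanism.

The result therefore supports the conclusion that P311 mRNA levels in dermal fibroblasts depend in part on Meox1, with about 80% knockdown producing a roughly twofold reduction at 24 hours. No further experiment is needed for that statement. Nascent RNA, half-life or promoter-binding measurements would be needed only to go on and claim transcriptional or direct regulation.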